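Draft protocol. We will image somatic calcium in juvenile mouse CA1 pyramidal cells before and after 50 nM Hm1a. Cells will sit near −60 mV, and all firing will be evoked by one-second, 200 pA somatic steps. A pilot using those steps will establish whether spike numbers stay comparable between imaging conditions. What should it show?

Comments. Injecting a signal past an amplifying stage can hide changes in that stage. This is probably why somatic steps can miss Hm1a, a sodium channel activator, while fixed synaptic shocks set for 50% firing reveal it in pyramidal cells and oriens interneurons, even with inhibition intact.

That misleads only when step counts are taken to represent responsiveness in general. Your imaging uses these very steps, so their count is the quantity you need. The cells may well become more responsive to synaptic input without altering your answer. Counts may change little, and the pilot can proceed as drafted.

1. Count baseline spikes during the 200 pA steps.
2. Apply Hm1a and repeat the same steps.
3. Report the paired difference as the change in step-evoked spike number.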